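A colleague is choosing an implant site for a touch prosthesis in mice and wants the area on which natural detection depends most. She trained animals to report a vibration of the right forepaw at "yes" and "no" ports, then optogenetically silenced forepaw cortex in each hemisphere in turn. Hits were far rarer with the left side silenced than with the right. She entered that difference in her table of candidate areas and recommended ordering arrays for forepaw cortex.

Using the ipsilateral hemisphere as the control is customary, but it assumes that silencing there leaves choices alone. One-sided silencing can favor "no" when contralateral and "yes" when ipsilateral, possibly by unbalancing competing downstream circuits. Her subtraction would add both biases to any sensory loss, so her table may rank areas by how strongly they sway decisions. Switching to a laser-off baseline still leaves the contralateral bias, and fitting unilateral curves can miss a small sensitivity loss. She needs bilateral silencing before she orders.

1. Map the forepaw representation in both hemispheres.

2. Interleave contralateral, ipsilateral and simultaneous bilateral silencing. A reasonable but untested split is 12% each, with 10% off-brain light and 54% no laser. Cross all conditions with all amplitudes, including zero, sampling densely near threshold.

3. Keep light per site equal. With one steered beam, alternate rapidly between spots, blank it during travel, and put the second spot off the brain on unilateral trials. Record to confirm comparable suppression, since incomplete silencing can spare performance.

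4. Fit P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))) per condition. Threshold, −b0/b1, mixes bias (b0) with sensitivity (b1), so report both, along with false alarms and d′ = z(hit rate) − z(false-alarm rate) at each amplitude. Size the cohort for a small bilateral effect using pilot variability.

5. Compare everything with laser-off. Sensory loss predicts little ipsilateral change and a bilateral deficit at least as large as the contralateral one. Imbalance predicts opposite shifts in b0 and false alarms that cancel bilaterally. Both may occur.

6. Reverse the ports in some mice. Decision bias follows the answer's meaning, while motor bias follows lick direction.

The evidence comes from passive whisker detection and other labs' findings are mixed, so she must check cancellation for the paw. If it holds, the bilateral sensitivity loss belongs in her table.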